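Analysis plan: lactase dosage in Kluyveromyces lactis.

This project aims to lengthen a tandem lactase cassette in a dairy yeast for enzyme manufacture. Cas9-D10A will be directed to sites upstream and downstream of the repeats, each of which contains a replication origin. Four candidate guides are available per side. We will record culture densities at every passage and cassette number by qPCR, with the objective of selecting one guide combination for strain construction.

The conventional choice combines the top guide from each side, but two strong nicks may be subadditive or abolish expansion. We will instead pair one strong guide with moderate and weak partners, retaining those nearly inactive alone because they can still multiply its effect.

Strength will be defined by solo expansion in the final construct, since position alters activity. Moderate will provisionally mean one third to one half of the strong rate. Each pair, its single guides and a no-guide control will be induced in triplicate for three days.

The primary outcome will be copy gain divided by generations, with generations summed as log2(final density / initial density) over passages. Synergy will be the paired rate divided by the total of both solo rates. Interactions will be tested by two-way ANOVA with multiplicity correction. Selection will follow absolute gain, as small denominators inflate synergy. Long reads will verify structure, and lactase activity will determine the final clone.

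Supporting evidence is limited to a few Saccharomyces arrays, so a strong–strong pair will be included to check whether the pattern holds here.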